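When two things feed one signal and we name it after one, we overestimate that one. Chemists measure polymer grafted onto cellulose by its infrared band. But separate crosslinked polymer particles get trapped when the cellulose is precipitated, survive washing, and give the same band. The spectrometer adds them in, and grafting looks far better than it is.

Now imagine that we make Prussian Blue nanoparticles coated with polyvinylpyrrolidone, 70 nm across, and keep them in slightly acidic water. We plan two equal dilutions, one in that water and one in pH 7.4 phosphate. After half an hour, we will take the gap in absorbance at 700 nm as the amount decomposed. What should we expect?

That gap is also a sum, containing anything that makes the cuvettes differ. Decomposition is our grafted polymer, and any optical effect of pH is our trapped debris. We know that albumin-coated Prussian Blue loses about 20% of its peak height within seconds at pH 7.4, as the band shifts reversibly to shorter wavelengths. So I suspect that our particles will look more fragile than they are.

The cellulose chemist can filter out the extra contributor. Ours belongs to the particles themselves, so we separate it by time. Mix into buffer, read within a minute against a buffer blank, and make that 100%. Because our coating differs, keep reading for several minutes, and if the decline is fast, extrapolate back to the moment of mixing.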